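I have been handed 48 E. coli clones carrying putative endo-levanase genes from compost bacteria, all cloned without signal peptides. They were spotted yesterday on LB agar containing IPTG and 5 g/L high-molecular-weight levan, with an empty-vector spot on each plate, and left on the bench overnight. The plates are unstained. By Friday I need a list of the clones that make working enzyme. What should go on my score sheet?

I need separate columns for clearing and clouding. Partly digested levan can turn agar cloudier, so counting only clear halos could lose very active clones. Either change, if absent around the empty vector, makes a candidate.

To confirm, I will melt plugs from each zone, distant agar and the control at 100°C, then run them on silica thin-layer chromatography. Intact levan stays at the origin, and an oligosaccharide ladder unique to the zone supports endo-cleavage. The clouding is known from just one enzyme and one levan, so I will check one plate this way first.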